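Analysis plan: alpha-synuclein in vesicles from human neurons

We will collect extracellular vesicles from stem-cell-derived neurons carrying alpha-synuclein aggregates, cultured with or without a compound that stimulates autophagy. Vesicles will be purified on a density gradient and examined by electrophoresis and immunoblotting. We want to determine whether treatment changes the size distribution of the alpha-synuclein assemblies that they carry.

A match by SDD-AGE will not count as equivalence. For Sup35 NM in pelleted N2a exosomes, such a match can conceal marked differences in small oligomers that appear after cross-linking. Whether that effect and the dose carry over to our vesicles needs checking, so we will begin with a pilot dose series.

Samples will be matched for alpha-synuclein. Before detergent is added, 10 µL of vesicles will receive 5 µL of glutaraldehyde, at 0.005% final and at one lower and one higher concentration. After 15 minutes at 37°C, we will add 1 µL of 1 M Tris-HCl, pH 8, run SDS-PAGE and blot.

Vesicles from neurons with only soluble alpha-synuclein will define background, because soluble NM gives a smear in exosomes that is absent from lysate.

Any difference will be retested across doses with total protein equalized using target-free vesicles, and in aliquots sonicated before cross-linking. Convergence at equal protein will be read as pointing to cross-linking efficiency. We will report a qualitative change in assembly state only if it persists through both checks.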